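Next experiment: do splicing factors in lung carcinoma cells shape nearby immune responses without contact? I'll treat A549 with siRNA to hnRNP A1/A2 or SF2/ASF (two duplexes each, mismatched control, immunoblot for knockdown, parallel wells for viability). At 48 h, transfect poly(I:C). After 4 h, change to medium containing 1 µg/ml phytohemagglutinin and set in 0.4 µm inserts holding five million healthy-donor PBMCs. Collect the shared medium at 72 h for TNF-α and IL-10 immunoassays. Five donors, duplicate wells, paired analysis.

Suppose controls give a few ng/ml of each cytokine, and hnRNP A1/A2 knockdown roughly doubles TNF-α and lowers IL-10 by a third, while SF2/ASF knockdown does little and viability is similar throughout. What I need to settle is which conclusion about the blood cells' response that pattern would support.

Because I sample shared medium, I first wonder whose cytokines I am measuring. Knockdown could change the A549 cells' own response to poly(I:C), and that would not cancel against the mismatched control. But doubling TNF-α requires an extra few ng/ml. A549 cells typically release little TNF-α, roughly tens of pg/ml, and little or no IL-10, while five million phytohemagglutinin-stimulated PBMCs can readily supply nanograms. The blood cells are much the likelier source of both changes.

Could leftover siRNA or poly(I:C) act directly on the PBMCs? The medium change removes most free material, and every arm receives the same doses. Agreement between two duplexes argues against sequence-specific immune stimulation, while similar viability and the quiet SF2/ASF arm make unequal release from dying cells or a general transfection effect unlikely.

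I also consider whether knockdown leaves fewer A549 cells consuming nutrients and secreting mediators. That would probably need a sizeable difference in living cell mass, which should be evident in the parallel wells. Donor responsiveness and mitogen exposure are matched by pairing.

I would conclude that depleting hnRNP A1/A2 in poly(I:C)-stimulated A549 cells shifts the response of mitogen-activated PBMCs in a pro-inflammatory direction, with more TNF-α and less IL-10, through the shared medium and without cell contact. SF2/ASF depletion has little effect under these conditions. The pattern leaves open which diffusible mediator and blood cell subset are involved, and whether altered splicing itself is responsible.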